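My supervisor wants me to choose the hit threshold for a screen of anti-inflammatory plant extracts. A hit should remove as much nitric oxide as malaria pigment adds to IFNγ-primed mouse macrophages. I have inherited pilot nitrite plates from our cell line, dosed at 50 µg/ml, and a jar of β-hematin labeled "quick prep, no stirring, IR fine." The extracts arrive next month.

The threshold depends on the pigment's increment, and that label makes me doubt it. Such preparations tend to be nanocrystalline, which infrared misses. They lift nitrite to about three times the IFNγ level, versus twice for parasite-sized crystals, so this jar could double my cutoff. Those rough figures come from one line, so I won't simply halve it.

I'll make a fresh batch, dissolving hemin with stirring, adding propionic acid dropwise over 20 stirred minutes to about pH 4, and leaving it still at 70°C for 18 hours. After washing and drying, it must show uniform 0.8–1.0 µm crystals by electron microscopy and diffraction widths near 0.3°.

Then I'll repeat the pilot with both powders at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, reading nitrite at 24 hours.

My target is real pigment, though, and slim evidence says it can beat acid-precipitated material of unknown size. I'll request some, match heme doses, and set the cutoff only after seeing that comparison.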